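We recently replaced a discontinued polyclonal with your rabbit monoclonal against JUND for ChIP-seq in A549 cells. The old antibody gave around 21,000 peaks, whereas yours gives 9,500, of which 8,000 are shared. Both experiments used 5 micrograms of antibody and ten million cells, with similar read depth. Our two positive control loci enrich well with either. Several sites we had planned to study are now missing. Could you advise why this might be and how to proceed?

The likeliest explanation is that the monoclonal is detecting the stronger JUND sites and missing weaker ones. About 84% of its peaks are shared, which supports its specificity, but strong control loci can hide a loss of sensitivity. There are four main possibilities:

1. Recovery may be lower because a monoclonal relies on one epitope, which crosslinking or partner proteins can mask. The same mass also needn't be optimal for both antibodies. Try 2, 5 and 10 micrograms per ten million cells with protein A or A/G beads overnight, keeping fixation to ten minutes in 1% formaldehyde.
2. The polyclonal may have recognised additional proteins, particularly JUN or JUNB. These bind the same AP-1 motif, so some missing peaks could look convincing without being JUND sites. Those would be best dropped from a JUND study.
3. Some old peaks may be false positives. JUND mostly occupies open chromatin, and peaks outside it often fail validation despite a stringent FDR. Overlap both lists with ENCODE A549 DNase regions, provided your culture conditions are comparable, and set aside closed sites unless qPCR confirms them.
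4. The cultures or libraries may have differed. AP-1 binding responds to serum, confluence and stress, so match these, and compare duplication rates and the fraction of reads in peaks. A low-complexity library needs repeating from more ChIP DNA.

The quickest check is to plot the new signal over the 13,000 missing peaks, ranked by their old strength. Faint enrichment throughout suggests lower sensitivity. Strong old peaks that vanish completely suggest cross-reactivity or epitope masking, and missing peaks without AP-1 motifs are more likely to be background or indirect binding. Public ENCODE JUND data provide a useful independent comparison.

Next, run the titration on one chromatin batch, with qPCR for four to six of your missing sites (favouring open ones), both positive controls and a negative region. Include IgG and any remaining polyclonal. If your sites enrich, sequence two biological replicates under the best condition.

If they don't, try an antibody against a different JUND region, or tagged JUND. Loss of signal after JUND knockdown is the best confirmation before you commit to those sites. Please send us the lot number and titration results if recovery stays poor, so we can investigate.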